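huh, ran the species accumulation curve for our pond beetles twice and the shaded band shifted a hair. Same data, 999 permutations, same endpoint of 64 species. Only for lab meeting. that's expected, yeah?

Yes, that's expected. The band comes from randomly reordering your samples, and each run draws a different 999 orderings, so it wobbles slightly. The endpoint stays at 64 because every ordering finishes with all the samples included.

Either plot is fine for lab meeting. If you want an identical figure each time, fix the random seed just before the call, for example with set.seed(1) in R.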